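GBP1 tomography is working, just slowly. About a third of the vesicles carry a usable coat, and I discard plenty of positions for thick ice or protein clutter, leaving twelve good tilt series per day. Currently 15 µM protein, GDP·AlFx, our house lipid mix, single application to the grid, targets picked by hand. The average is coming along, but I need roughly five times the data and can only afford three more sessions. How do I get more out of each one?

Your biggest gain is parallel collection by beam-image shift, which can multiply throughput severalfold without changing the sample.

1. Set up PACEtomo in SerialEM or multishot in Tomography 5, with five to ten targets per position. Keep your pixel size and dose so the datasets merge.
2. Pick coated vesicles in thin ice from medium-magnification maps, then run the queue overnight.
3. If your mix is Folch-based, GBP1 may be forming free discs and stacks instead of coats. Try brain polar lipid extract or adding 25% cholesterol, rather than PS or PI(4,5)P2. Results vary between labs, so check coating by negative stain first.
4. Reduce clutter by pelleting the coated vesicles gently, since polymers also sediment, and resuspending in GDP·AlFx buffer. If coats suffer, try 8 to 10 µM protein instead.
5. Apply sample twice, blotting between applications, for more vesicles per hole.

Screen beforehand, and bring grids made your current way as insurance. Aim for sixty good series daily. If the first session falls short, narrow the range to ±48°, since high tilts contribute least detail.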